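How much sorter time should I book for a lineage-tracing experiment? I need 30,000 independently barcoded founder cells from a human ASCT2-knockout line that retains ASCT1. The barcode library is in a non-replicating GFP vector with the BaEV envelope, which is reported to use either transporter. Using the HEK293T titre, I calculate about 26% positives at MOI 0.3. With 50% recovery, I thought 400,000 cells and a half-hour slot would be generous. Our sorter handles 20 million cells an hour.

Hold off booking, because the 26% is unlikely to apply. Your titre mostly measures entry through ASCT2. With human ASCT1 alone, BaEV entry can be a thousandfold lower or worse, leaving you perhaps a few dozen founders. That estimate comes from limited evidence, so measure it.

Run several doses, including your intended one, on your line, its parent and a knockout lacking both transporters. Treat them identically and aim to count about 100 positives in your line. Subtract the double-knockout background to get f, then calculate r = −ln(1 − f)/MOI. Within the tested range, f = 1 − exp(−r × MOI).

The number to sort is 30,000/(f × 0.5). If r were 0.001, MOI 0.3 would give f of about 0.0003. That means 200 million cells and ten hours, with background events contaminating your gate.

I would repackage the library with VSV-G and titre it on your line. Spinoculation gains only severalfold, and expanding a few sorted cells cannot create more independent barcodes.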